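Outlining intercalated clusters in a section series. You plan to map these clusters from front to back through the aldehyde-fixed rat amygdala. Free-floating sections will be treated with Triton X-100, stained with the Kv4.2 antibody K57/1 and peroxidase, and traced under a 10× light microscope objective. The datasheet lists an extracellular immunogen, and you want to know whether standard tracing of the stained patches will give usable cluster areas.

Standard tracing is appropriate. Membrane side becomes an issue in electron microscopy of these aldehyde-fixed neurons, where K57/1 specifically marks the cytoplasmic side despite its immunogen, and counting only external gold loses the signal.

Your sections are permeabilized with Triton, so antibody reaches both sides, and product on either would give the same outline at this magnification. No test of sidedness is needed. Include your usual staining controls, keep development times consistent, and trace the darkly stained clusters with one boundary criterion throughout the series.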